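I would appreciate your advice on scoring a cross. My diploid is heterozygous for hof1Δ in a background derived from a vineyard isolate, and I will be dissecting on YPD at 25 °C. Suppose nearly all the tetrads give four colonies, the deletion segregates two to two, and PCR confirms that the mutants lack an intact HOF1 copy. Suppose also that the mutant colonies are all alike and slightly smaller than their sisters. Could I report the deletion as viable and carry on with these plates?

Yes, that result would show that the deletion is viable in your background under those conditions.

The choice of plate causes trouble when mutant spores go missing. In W303, hof1Δ spores can all die on YPD at 25 °C even though most grow on synthetic glucose medium, so a viable deletion can look lethal. That is why a first dissection in an unfamiliar background is normally worth dividing between the two media.

The result you describe would already settle the matter, however. Four colonies with two confirmed mutants is the full expected share, and those mutants grow uniformly. There would be no missing class for another medium to recover. Their slightly smaller size would indicate a growth defect and would not undermine the evidence that they are alive.

Record the genotype and colony size for each tetrad, and restreak several independent mutants alongside their wild-type sisters before freezing stocks. With that result in hand, report the deletion as viable, state the background, medium and temperature, and continue using YPD at 25 °C.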